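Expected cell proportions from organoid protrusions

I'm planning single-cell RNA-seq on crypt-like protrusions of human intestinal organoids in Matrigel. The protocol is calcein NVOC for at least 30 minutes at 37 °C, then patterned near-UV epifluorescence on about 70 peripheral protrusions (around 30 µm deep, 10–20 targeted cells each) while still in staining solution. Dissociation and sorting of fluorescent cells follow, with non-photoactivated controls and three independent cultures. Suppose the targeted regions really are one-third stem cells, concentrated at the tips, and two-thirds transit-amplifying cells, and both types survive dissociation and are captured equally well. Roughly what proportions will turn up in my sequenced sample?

Let's start with 70 protrusions at 10–20 cells each, which gives us 700–1,400 targeted cells. Since survival and capture are equal, the ratio can only move much if tagging favours one type or brings in outsiders.

We should first ask whether the light reaches the whole protrusion. If only the outermost cells lit up, we might oversample the stem-rich tips. But 30 µm is just two or three cell layers of nearly transparent tissue, and near-UV should lose only a modest part of its intensity over that distance. Peripheral protrusions also mostly extend sideways as we view them, so tip and neck lie at similar depths. To turn one-third stem cells into one-half, we would have to miss half the transit-amplifying cells while keeping every stem cell. Modest dimming is unlikely to do that, and 30 minutes should be enough to load such a thin structure.

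Then we have the staining solution, which is still present during illumination. Dye uncaged outside the cells could diffuse away and label others. However, we illuminate roughly a thousandth or less of a typical well's volume, and that dye disperses quickly, whereas targeted cells uncage dye they have been accumulating for half an hour. Bystanders should be much dimmer. Cells directly above or below a target can also be tagged, but choosing peripheral protrusions keeps the organoid body largely out of the beam. We can use the non-photoactivated controls to locate background and gate on the clearly bright population.

So we should expect roughly one-third stem cells and two-thirds transit-amplifying cells, perhaps with a few other cells from the borders. Losses will probably leave us with a few hundred cells or fewer without changing that ratio. As a rough guide, with 100–200 sequenced cells, sampling alone would put the stem fraction at about 25–42%.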